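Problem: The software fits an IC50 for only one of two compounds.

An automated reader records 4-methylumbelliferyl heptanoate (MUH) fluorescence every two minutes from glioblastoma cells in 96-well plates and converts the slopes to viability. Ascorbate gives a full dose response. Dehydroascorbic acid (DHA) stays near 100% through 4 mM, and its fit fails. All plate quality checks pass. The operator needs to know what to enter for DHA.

Possible cause: A slope, like an endpoint, reflects the whole well's esterase activity. Under DHA, that activity can look normal with as little as half the usual cell mass. Passing controls cannot exclude this.

Remedy: Enter "no change detected by MUH, effect not excluded" and rerun with a protein stain.

1. After the last read, wash the same wells twice in cold PBS.
2. Fix in 10% trichloroacetic acid (30 minutes, 4 °C), rinse four times in water and dry.
3. Stain for 15 minutes in 0.4% sulforhodamine B in 1% acetic acid. Rinse with 1% acetic acid and dry.
4. Add 10 mM Tris base and record A520 minus A620.
5. Convert both readouts to 100 × (treated − blank) / (untreated − blank), and count cells in matching wells.

If protein and counts both decline, record DHA as active. The mismatch is known from only a few lines in larger wells, so measure it in your format. Return to MUH alone once it matches counts for your compound, doses and cells.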